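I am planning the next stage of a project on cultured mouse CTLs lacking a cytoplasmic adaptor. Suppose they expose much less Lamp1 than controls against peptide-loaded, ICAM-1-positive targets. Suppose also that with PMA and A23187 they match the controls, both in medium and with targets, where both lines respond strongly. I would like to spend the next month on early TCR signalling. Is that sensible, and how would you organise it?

Yes, that is sensible. The troublesome result in this assay is a failure to rescue. In cultured mouse CTLs, these drugs give high CD69 but modest Lamp1, and strong release still needs antigen and LFA-1, so an unrescued line may have a contact defect. Different labs get different answers on that point, which is why everyone should compare drugs alone with drugs plus targets in their own cells.

Your scenario includes that comparison, and the knockout matches controls in both conditions. Its granules can therefore reach the membrane and fuse, and the drugs bypass whatever it lacks. I would proceed as follows.

1. Repeat the rescue in independent cultures. Include medium, drugs, targets and both, with labelled anti-Lamp1 present for 90 minutes at 37 °C. Compare staining intensity as well as the percentage of positive cells.
2. Stain surface TCR, CD3 and CD8. Lower receptor levels would be a simple reason for a weak response that drugs can correct.
3. Titrate the peptide on the targets and read Lamp1 and CD69. This shows whether the knockout needs more antigen or has a lower ceiling.
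4. Crosslink CD3 and measure phosphorylation of ZAP-70, LAT and PLCγ1 over the first several minutes. Include unstimulated cells and total protein controls, so that you can separate lost activation from lost protein.
5. Measure calcium flux and ERK phosphorylation after the same stimulus. Use ionophore and PMA as the respective positive controls, since they show that each readout works in the knockout.
6. Put the adaptor back and repeat the target assay without drugs, together with the earliest abnormal signalling readout. Recovery of both would tie the defect to the gene.

Treat the rescue as evidence of an upstream fault, and spend the month on TCR signalling.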